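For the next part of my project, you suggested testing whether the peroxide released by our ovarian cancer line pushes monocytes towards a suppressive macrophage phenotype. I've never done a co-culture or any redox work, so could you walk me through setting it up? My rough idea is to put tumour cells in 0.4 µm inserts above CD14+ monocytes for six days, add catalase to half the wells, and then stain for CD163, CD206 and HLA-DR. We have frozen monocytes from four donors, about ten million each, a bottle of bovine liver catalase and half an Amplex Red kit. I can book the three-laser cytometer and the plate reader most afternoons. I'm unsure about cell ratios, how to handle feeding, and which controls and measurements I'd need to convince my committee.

Your design is sensible, but first confirm that the line releases peroxide. Incubate 10,000 to 50,000 cells per well in HBSS with 50 µM Amplex Red and 0.1 U/mL HRP, reading for an hour at 37°C (540 nm excitation, 590 nm emission). Include fresh 0.1 to 5 µM peroxide standards, cell-free blanks and catalase wells. The signal that catalase removes is your peroxide.

Pilot one donor in 24-well plates, with 400,000 monocytes in 600 µL below and 20,000, 40,000 or 80,000 tumour cells in 100 µL above, seeded separately the day before. Choose the highest density that doesn't overgrow. Use RPMI with 10% FBS and no pyruvate, which destroys peroxide. Add about 5 ng/mL M-CSF throughout for survival, as high doses raise CD163 themselves. Replace half the medium on days two and four, swapping in freshly seeded inserts if they're confluent.

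For each donor, run monocytes alone and co-cultures, each with no addition, catalase or heat-inactivated catalase. Add a positive control of 50 ng/mL M-CSF, with 20 ng/mL each of IL-4 and IL-10 for the last two days. Duplicates take 5.6 million cells, leaving room for thawing losses. Start catalase at 500 U/mL, sterile filtered and renewed at feeds. Check your bottle for thymol and test it for endotoxin, since either could distort the phenotype.

Watch the monocytes given catalase alone. In monocytes becoming dendritic cells, days of catalase can raise intracellular oxidants, apparently through increased production, and favour a suppressive, CD163 high, HLA-DR low phenotype. Macrophages may differ, but this could mask a rescue, so in the pilot measure medium peroxide with Amplex Red and intracellular oxidants with CellROX on days one and six. If catalase brightens the cells and shifts their markers, test whether the antioxidant MitoQ (start at 20 nM) reverses both.

Harvest with cold PBS and EDTA, block Fc receptors, and include a viability dye and fluorescence-minus-one controls. Compare median intensities within donors, counting each donor as one replicate. Count the tumour cells too, because catalase may change their growth.

Your committee will want to see active catalase reduce the shift, relative to monocytes alone with the same addition, while inactivated enzyme doesn't. To call the cells suppressive, follow up by showing that washed macrophages inhibit CD3/CD28-driven T cell proliferation. Glucose oxidase, titrated to match the tumour's output, tests whether peroxide alone is enough. If the inserts show nothing, try direct co-culture with CD45 gating, since peroxide may not survive the gap.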